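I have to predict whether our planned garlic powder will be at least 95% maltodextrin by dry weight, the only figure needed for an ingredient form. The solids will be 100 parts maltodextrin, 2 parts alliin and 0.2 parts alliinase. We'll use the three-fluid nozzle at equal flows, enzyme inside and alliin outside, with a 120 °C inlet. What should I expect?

This puts an enzyme in the wettest region of a drying drop, with a small substrate free to wander in and react. For alliinase, that is probably why central feeding sacrifices over a fifth of the allicin. If potency were my question, I'd want alliin inside and enzyme outside.

Some conversion may well happen here, but could it move my number across the limit? Alliinase doesn't act on maltodextrin. With no reaction, the carrier makes up 100 parts in 102.2, or about 97.8%. Even if every trace of alliin reacted and all its products evaporated, the share would only rise to 100 in 100.2, or 99.8%.

Both extremes clear 95%. I'll enter an expected value of about 98%, and the form calls for no extra run or change of setup.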